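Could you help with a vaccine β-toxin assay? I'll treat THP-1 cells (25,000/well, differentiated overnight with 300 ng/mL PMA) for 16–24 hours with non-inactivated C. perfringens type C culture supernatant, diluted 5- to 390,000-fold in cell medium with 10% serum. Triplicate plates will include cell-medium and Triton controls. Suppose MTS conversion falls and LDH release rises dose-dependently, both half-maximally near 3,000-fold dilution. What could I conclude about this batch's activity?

MTS conversion reports the metabolic activity of the remaining cells, while LDH release reports loss of membrane integrity. Opposite changes with the same midpoint therefore indicate lytic killing, as expected when a pore-former such as β-toxin acts on susceptible THP-1 cells. Metabolic slowing or detachment alone would not explain both signals.

Bacterial growth medium carried over with the antigen could harm cells through its salts, acidity or fermentation products. That is plausible at the 5-fold dilution, where supernatant makes up 20% of the mixture. At 3,000-fold, however, it makes up about 0.03%, and even a component present at 100 mM would fall to roughly 33 µM in buffered medium with serum. Spent broth would need to be roughly a hundred times more harmful than is plausible to account for this midpoint.

Attribution also deserves thought, because type C supernatants can contain α-toxin and perfringolysin O, which damage membranes too. To set the midpoint, either would have to remain lytic at 3,000-fold dilution in 10% serum, whose cholesterol dampens perfringolysin activity. They may contribute in the concentrated wells, but β-toxin is the likeliest driver in a type C vaccine supernatant tested on sensitive cells. A large shift with a β-toxin-neutralising monoclonal antibody would establish this if a formal specificity claim is needed.

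The batch would therefore show strong, dose-dependent cytotoxic activity, consistent with active β-toxin, with a half-maximal titre of about 1:3,000 under these conditions. That is a functional titre for the material before inactivation, and it can be compared with other batches at a fixed exposure time, ideally against a reference preparation. It does not by itself give the toxin's mass concentration or the protective potency of the eventual toxoid.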